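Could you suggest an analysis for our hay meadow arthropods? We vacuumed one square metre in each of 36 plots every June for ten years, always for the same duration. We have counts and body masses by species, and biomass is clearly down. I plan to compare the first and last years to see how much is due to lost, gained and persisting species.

That comparison would count species you merely missed as lost. Correcting it by shuffling pooled years would then remove real decline, because the shuffle preserves your falling totals.

Make your baseline from each June sample itself. Deal its N animals randomly into two nonempty halves, with A receiving a Poisson number averaging N/2. Treat the halves as surveys zero years apart, in both orders. Species unique to the first contribute lost biomass, those unique to the second contribute gains, and persisting species account for the remaining change.

Then keep those very halves for comparing years, matching A to A and B to B. Whole samples miss fewer species and would not match your baseline.

Starting from each of your first five years, model each component against years elapsed, including zero, with random effects for plot and both years. Summarize 1,000 random subsets, none reusing a plot-year, by their median and middle 95%. Check that trends survive dropping the zeros.

Support for halving is limited, and clumping makes it optimistic, so vacuum some plots in duplicate to check.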